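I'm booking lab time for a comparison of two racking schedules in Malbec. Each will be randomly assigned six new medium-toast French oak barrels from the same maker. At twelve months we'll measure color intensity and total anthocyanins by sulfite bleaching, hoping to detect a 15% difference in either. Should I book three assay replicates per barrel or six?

Best answer: Confounding with stack position is the standard objection, and your randomization answers it. The replicate question turns on something else, which is that one endpoint comes from cancelling most of one reading with another. Cancellation shrinks the signal without shrinking its fluctuations to match. That applies to real differences between units as well as to measurement error, and repeats reduce only the latter.

In year-old Malbec, scaled sulfite-resistant color may cancel much of the total pigment color. You could double your bench work, still find nothing significant, and wrongly decide that racking doesn't matter.

Probably in part through this effect, the assay's between-barrel coefficient of variation (CV) can reach 30–50%, when color intensity shows about 3%. Replicates vary by around 16%, but removing that noise entirely from triplicate means would only bring a CV of 37% down to 36%. For 80% power you would need 2 × (2.8 × 37/15)², or about 96 barrels per schedule.

Book three replicates, and use the spare time now for a pilot on individual barrels of similar aged wine. Compare sulfite bleaching with HPLC or the pH-differential assay, which can give 3–10% elsewhere, for reasons still unsettled. Put your measured CV into that formula before changing the barrel order or the endpoint. Near 6%, your six per schedule would do, while at 10% you would need a few more.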